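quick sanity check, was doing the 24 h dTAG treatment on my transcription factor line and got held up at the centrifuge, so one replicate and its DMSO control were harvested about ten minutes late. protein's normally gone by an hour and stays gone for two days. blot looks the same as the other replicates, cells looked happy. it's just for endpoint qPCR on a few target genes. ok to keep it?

Yes, keep it. Ten minutes is less than 1% of a 24 h treatment, the protein stays depleted well beyond that, and the matched DMSO control had the same delay. Jot the actual harvest time in your notebook and run the qPCR with the other replicates as planned.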